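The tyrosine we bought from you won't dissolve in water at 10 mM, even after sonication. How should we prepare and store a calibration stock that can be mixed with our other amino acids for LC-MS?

Dissolve it in dilute hydrochloric acid. Tyrosine's solubility in neutral water is only about 0.45 mg/mL (2.5 mM) at room temperature, so sonication won't get you to 10 mM.

For 10 mL of 10 mM stock, weigh 18.1 mg of free L-tyrosine, correcting for the purity on the certificate. Dissolve it in 1 mL of 1 M HCl, warming gently if needed, then make up to 10 mL with LC-MS grade water. This leaves it in 0.1 M HCl. If you need to avoid acid, a 1 mM stock in water works with warming and stirring.

Store tightly capped aliquots at −20°C for about six months, or longer at −80°C. After thawing, bring them to room temperature, vortex, and check for fine needles. Redissolve any crystals rather than filtering them out, which would lower the concentration.

Most amino acids can be combined with it in 0.1 M HCl, typically at 0.5 to 2.5 mM each. Keep glutamine, asparagine and tryptophan as separate frozen aqueous stocks and add them on the day, since they deteriorate in acid. Dilute to working concentrations before neutralizing or adding much acetonitrile, and if you derivatize, check that your buffer can absorb the remaining acid.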